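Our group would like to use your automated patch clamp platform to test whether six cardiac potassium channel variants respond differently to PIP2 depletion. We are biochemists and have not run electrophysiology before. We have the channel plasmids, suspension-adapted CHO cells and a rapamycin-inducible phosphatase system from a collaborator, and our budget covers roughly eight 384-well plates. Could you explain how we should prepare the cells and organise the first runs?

Plan on two plates for optimisation, four for independent transfections and two in reserve. The main hurdle is getting channel, anchor and phosphatase into the same cell, because the instrument patches cells blindly.

- Before using plates, optimise electroporation by flow cytometry, aiming for over 90% viability after recovery and over 60% coexpression. Confirm by microscopy that rapamycin recruits the enzyme, and include any required subunit, such as KCNE1 with KCNQ1.
- Harvest at 24–48 hours as a clump-free suspension. Around 0.5–1 million cells/mL is a starting point, depending on the instrument.
- Use plate one for wild type and untransfected cells, establishing seals, voltage protocol and stability. Include 3–5 mM MgATP internally and test fluoride-free solution, since the usual fluoride can disturb lipid signalling.
- On plate two, compare 1 µM rapamycin with vehicle and inactive phosphatase. Record three minutes of baseline, five of treatment, then a blocker to define background.
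- The enzyme is active before recruitment and can nearly silence a sensitive channel such as KCNQ1/KCNE1. This doesn't happen in every setup, so compare plate two's baseline current density (current divided by cell capacitance) between active and inactive enzyme, keeping well-sealed cells with little current. If it is reduced, retest with lower or briefer expression, or use a voltage-sensitive phosphatase.
- Put wild type and all six variants on every main plate, with 48 wells each split between active and inactive phosphatase, then between rapamycin and vehicle. Expect to lose half or more.

Report each variant's baseline loss first, since normalising hides it. Then compare the extent and speed of inhibition against each well's baseline, corrected for vehicle rundown, treating transfections as replicates. If few wild-type cells respond despite intact baselines, pause and sort the cells or make a stable anchor and phosphatase line. Variants with tiny currents even with inactive enzyme may need manual patching.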